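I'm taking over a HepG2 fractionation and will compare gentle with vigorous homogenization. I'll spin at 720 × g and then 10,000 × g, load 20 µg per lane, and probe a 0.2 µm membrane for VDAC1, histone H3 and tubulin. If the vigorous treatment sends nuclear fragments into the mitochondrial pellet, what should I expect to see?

One protein will speak for the nucleus, which is risky whenever a label extends beyond its advertised target. In newborn mice, a genetic driver used to kill thalamic neurons also marks some cortical neurons, and these die too, probably as direct targets.

For that sort of error to affect me, my nuclear marker would have to show up in clean mitochondria. The transcription factors c-Jun and Jun-D do so in HepG2, mimicking contamination. My panel, however, uses H3. It packages nuclear DNA, whereas mitochondrial DNA isn't wound into nucleosomes, and clean HepG2 mitochondrial fractions show little or none.

I can read this blot at face value. I expect strong H3 in both nuclear lanes, and a clear band in the vigorously prepared mitochondria if chromatin has carried over. In that case, I'll call it contamination and use the gentler treatment.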